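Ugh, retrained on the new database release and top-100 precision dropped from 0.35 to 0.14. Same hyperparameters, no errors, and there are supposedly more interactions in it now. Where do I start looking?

Start by scoring the old and new models against both releases' test labels, using shared proteins and excluding both models' training pairs. If both do badly on the new labels, the evaluation changed. If only the new model does badly, look at its training data.

I'd then check these in order:

1. Identifiers may no longer match. Changed accessions, isoform suffixes or pair order can silently turn positives into negatives or attach the wrong features. Count rows after each join, see how many old positives survive, and map everything to one identifier version.
2. The additions may be a different kind of evidence. One large pull-down study, or predicted or genetic interactions, can swamp direct binding data. Count new pairs by method and publication, confirm your filters still work, and retrain without the biggest addition.
3. Training positives may be crowding the ranking. If your mask still uses the old release, newly added training pairs can fill the top 100 and count as misses. Rebuild it.
4. The test may have become harder. More proteins can lower the positive rate, and a fresh split can remove leakage, so compare prevalence and a degree-only baseline. If you score self-pairs, count them in both top 100 lists and check that the new labels still include homodimers, which can supply many easy hits.

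Reading the top 20 false positives often gives the cause away. If nothing shows, run the old release through today's pipeline with three seeds. If 0.35 returns, add the new data in batches until it drops, and keep using the old model meanwhile.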